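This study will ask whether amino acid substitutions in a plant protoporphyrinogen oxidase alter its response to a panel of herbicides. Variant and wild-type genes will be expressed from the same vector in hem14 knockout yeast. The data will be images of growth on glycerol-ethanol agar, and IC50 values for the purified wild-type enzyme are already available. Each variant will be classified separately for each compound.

A herbicide will enter the analysis only after we identify conditions that nearly abolish wild-type growth. A common medium with modest doses could let every strain grow and conceal real differences.

Calibration will use twofold concentration series at pH 3 and pH 6, allowing for requirements hundreds of times the enzyme IC50. Our provisional conditions are 500 µM at pH 3 for saflufenacil and 100 µM at pH 6 for carfentrazone, whose pH preference is the opposite. Evidence for these settings is limited, so calibration will use our own host, promoter and inoculum.

Each strain will then be scored in four biological replicates against herbicide-free plates of identical pH and DMSO content. Those plates must support all complemented strains but not the empty-vector strain. A variant will be called less sensitive when it consistently retains more growth than wild type.

Compounds that fail to suppress wild type, as even the potent inhibitor fomesafen may, will be reported as uninformative and referred for enzyme or plant testing. We will infer neither relative potency nor field resistance from plate concentrations.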